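What leaves with the fraction you throw away? Bacteria engineered to make a fluorinated sugar phosphate release most of it into their medium, possibly through membranes damaged by fluoride. Anyone analysing just the cell pellet would think a working pathway inactive. A low reading can simply mean that the target went elsewhere during collection.

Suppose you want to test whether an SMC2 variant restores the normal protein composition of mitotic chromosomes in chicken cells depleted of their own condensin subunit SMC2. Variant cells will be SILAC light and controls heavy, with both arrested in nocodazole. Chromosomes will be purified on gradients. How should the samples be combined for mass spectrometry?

Here too only one fraction is kept, and anything that the experimental condition diverts from it will seem never to have existed. The chromosome band corresponds to the bacterial pellet. Condensin-depleted chromosomes reach it at about half the control yield, probably because they are fragile, and an incomplete rescue may also lower recovery. Mixing cells first would then make properly restored proteins look deficient, and histone normalization alone may not fix that. Since the aim is composition per chromosome, match the recovered material instead of totalling the discards.

1. Isolate heavy and light chromosomes separately under identical conditions, pooling about three preparations each.
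2. Quantify DNA with PicoGreen before adding SDS buffer.
3. Combine equal DNA masses and process them together.
4. Verify that core histone ratios are close to one.
5. Divide each variant/control ratio by the histone H4 ratio.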